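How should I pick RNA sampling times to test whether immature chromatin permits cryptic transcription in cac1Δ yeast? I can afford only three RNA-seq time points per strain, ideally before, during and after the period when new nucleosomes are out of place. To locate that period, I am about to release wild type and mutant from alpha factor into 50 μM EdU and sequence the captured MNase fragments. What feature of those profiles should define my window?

Use the rise and recovery of nascent nucleosome spacing, but measure it without EdU. Although wild type copes with 50 μM, cac1Δ can respond with checkpoint activation and a severely disrupted S phase. You would choose a window from stressed cells that might not apply to unlabelled RNA cultures. Adding EdU to those too would confound transcription with stress, and extending the time course fixes neither problem.

Run an isotope shift on both genotypes:

1. Make the DNA fully heavy by growth at 30°C in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
2. Add alpha factor for 90 minutes. Filter, wash, and continue the arrest for an hour in light rich medium.
3. Wash into light medium at 23°C to release. Fix around 33 minutes, about every five minutes to 60, and at 80, adapting to your replication timing.
4. Purify MNase-digested DNA and add it to CsCl solution (1.4 g per gram of Tris-EDTA).
5. Run a vertical rotor for 50 hours at 65,000 rpm, 18 hours at 50,000, then 3.5 hours at 28,000.
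6. Take about 20 fractions. Dialyse and sequence each sample's heavy-light (replicated) and heavy-heavy (unreplicated) DNA.

First verify that early replicated reads form similar origin peaks in both strains. DNA age is the distance on one side of isolated origins containing half the reads, divided by about 1.6 kb/min. Next compare promoter-aligned peaks between fractions, checking against dinucleosome lengths. Expect mutant spacing to widen by roughly 5 bp in mid S phase and then mostly recover. Collect RNA before the widening, at its maximum and after recovery, using the same growth and release conditions.

Density gives weaker enrichment than EdU and misses approximately the first five minutes behind the fork. Also, the EdU sensitivity has only been described qualitatively, in this one mutant. If you are tempted by a lower dose or a pulse-chase, first test DNA-content profiles and checkpoint activation with and without it.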